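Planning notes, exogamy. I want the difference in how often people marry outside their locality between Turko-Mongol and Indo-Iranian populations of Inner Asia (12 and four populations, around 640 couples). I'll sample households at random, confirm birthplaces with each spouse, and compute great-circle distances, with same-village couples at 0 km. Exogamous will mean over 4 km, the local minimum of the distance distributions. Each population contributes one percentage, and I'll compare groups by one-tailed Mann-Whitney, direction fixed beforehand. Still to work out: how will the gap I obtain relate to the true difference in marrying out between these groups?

My number passes through household selection, a birthplace label, a pair of coordinates and a cut-off, so I want to know whether any of them treats the two groups differently.

Giving same-village couples 0 km erases distances within villages, but those marriages are local anyway. Great-circle distance understates mountain travel, and the 4 km rule will count some neighbouring villages as one locality. Could different settlement spacing distort the gap? Many couples in one group would have to lie near the threshold, and I have put it in a trough where few do. Moving it slightly should reclassify very few marriages.

The birthplace label also captures childhood moves, so two people raised as neighbours could count as exogamous. Confirming it with each spouse deals with reporting errors, and I can make sure it means the family's home at birth. The remaining mismatch would have to be common and uneven between groups to matter, and nothing here suggests that.

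Finally, reducing each population to a percentage weights populations equally, which suits my question. With about 40 randomly sampled couples each, I get a rough standard error of up to eight points per population and four to five on the gap, before adding real variation among populations. That limits precision without pushing the estimate either way, and the one-tailed test doesn't alter its size.

I therefore expect my gap to be an approximately unbiased estimate of the true difference in marrying outside the birth locality among these populations. I'll report it with an interval and apply no correction.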